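A neuroscientist would reasonably assume that a neuron without its subtype marker is beyond the reach of a label aimed at that subtype. But in young engineered mice, neurons that recently lost the marker can still be labelled, possibly because the enzyme that switches on the label persists. Discard them as mistakes and you discard your treatment's effect.

Now think of a virologist counting cells that glow with a reporter virus. As infected cells fuse and die, they darken, so the worst infections get scored as no infection. Both researchers overlook cells precisely because something has happened to them. Let's try an immunology problem.

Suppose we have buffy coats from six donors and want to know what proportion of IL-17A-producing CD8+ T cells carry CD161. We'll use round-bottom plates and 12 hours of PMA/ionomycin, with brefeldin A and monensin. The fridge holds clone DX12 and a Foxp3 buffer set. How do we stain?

Notice that we provoke the cells first and identify them second. If provoking them removes their badge, we undercount the very ones we came for. Our badge, like the neuronal marker or the glow, does fade: surface CD161 drops steeply with this stimulus. Stain only the outside, and you'll wrongly call some producers CD161-negative.

What neither analogy can tell you is where to find it. It apparently goes indoors, and DX12 can detect at least part of it after fixation and permeabilization. So do viability, CD3 and CD8 first. Fix, permeabilize and block Fc receptors. Then put DX12 in with your IL-17A antibody, in permeabilization buffer, for 30 minutes at 4°C. Wash twice, and report surface and intracellular CD161 together.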